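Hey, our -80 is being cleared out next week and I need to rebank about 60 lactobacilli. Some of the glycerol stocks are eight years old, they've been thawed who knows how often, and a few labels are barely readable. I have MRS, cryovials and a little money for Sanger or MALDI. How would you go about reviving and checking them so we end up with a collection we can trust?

I'd rebank from single colonies, identify everything by MALDI and save Sanger for doubtful cases. Eight years is usually fine, but secure temporary freezer space now, as checking may take two weeks.

1. Photograph each vial, record its position and assign a new ID. Keep the originals until their replacements pass.
2. Working on dry ice in batches of 10 to 15, scrape each stock onto MRS agar and into broth. Incubate anaerobically for 48 to 72 hours at 37°C, or 30°C for mesophiles.
3. If nothing grows, try a larger inoculum in MRS with 0.05% cysteine for up to a week.
4. Restreak a colony twice, keeping different colony types separately. Expect Gram-positive, catalase-negative rods.
5. Run MALDI with formic acid treatment, and sequence 16S for poor scores or label conflicts. Close relatives in the casei and plantarum groups may need pheS or recA.
6. Freeze fresh cultures of those same colonies in MRS with 20% glycerol, making two masters and two working vials with printed cryolabels. Keep one master in another freezer.
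7. Revive one working vial per isolate to confirm growth and purity.

A species match doesn't establish strain identity, so mark unreadable vials as uncertain and reorder important reference strains. If time runs short, freeze the first broths as provisional stocks and purify later.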